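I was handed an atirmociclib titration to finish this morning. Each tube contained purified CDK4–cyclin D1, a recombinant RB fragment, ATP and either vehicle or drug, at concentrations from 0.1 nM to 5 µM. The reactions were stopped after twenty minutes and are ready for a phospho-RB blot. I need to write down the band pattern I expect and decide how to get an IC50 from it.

Seeing 5 µM makes me pause. In cells, that much atirmociclib may reach CDK1 or CDK2 and cause G2/M accumulation, bringing some proliferation proteins partway back. But my tubes hold one purified kinase, with no other CDKs to inhibit and no cell cycle to shift. I expect phospho-RB to fade steadily toward background and stay there. I will quantify unsaturated bands, subtract background, normalise to vehicle and fit the usual descending logistic curve through every dose, reporting the IC50 with the ATP concentration used.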